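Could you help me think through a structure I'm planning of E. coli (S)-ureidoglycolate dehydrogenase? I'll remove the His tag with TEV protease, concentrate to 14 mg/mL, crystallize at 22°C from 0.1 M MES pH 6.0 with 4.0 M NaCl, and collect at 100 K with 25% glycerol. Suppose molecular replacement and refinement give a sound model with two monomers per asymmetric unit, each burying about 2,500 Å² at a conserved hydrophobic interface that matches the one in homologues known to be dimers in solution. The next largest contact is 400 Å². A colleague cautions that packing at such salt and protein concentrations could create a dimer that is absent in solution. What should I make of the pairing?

Let's start with what packing can do. At 14 mg/mL, and far higher concentration inside the crystal, weak contacts become occupied, and 4 M NaCl strengthens hydrophobic association. So your colleague's mechanism is real, and we need to ask whether it could produce this particular interface. Two monomers in the asymmetric unit tell us little by themselves.

Ordinary lattice contacts usually bury a few hundred square ångströms per monomer, occasionally a thousand or so. Our 400 Å² contact fits that range. The main interface buries 2,500 Å², about six times as much, which is substantial even for a stable dimer. If these chains were normally separate, each would have to leave a large hydrophobic face exposed to water.

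Then we add the evolutionary evidence. The surface is conserved, and the same arrangement appears in homologues known to be dimers in solution. Salt can favour a sticky contact, but it gives us no reason to expect an accidental one to be conserved and to reproduce the family's geometry. With the tag removed, we also have no tag-mediated pairing to explain away.

We should therefore assign the pair as the biological homodimer, very likely present in solution, and treat the smaller contacts as lattice packing. The structure doesn't give us a dissociation constant, so SEC-MALS at ordinary ionic strength would be useful if we wanted a direct solution measurement, but the assignment needn't wait for it.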